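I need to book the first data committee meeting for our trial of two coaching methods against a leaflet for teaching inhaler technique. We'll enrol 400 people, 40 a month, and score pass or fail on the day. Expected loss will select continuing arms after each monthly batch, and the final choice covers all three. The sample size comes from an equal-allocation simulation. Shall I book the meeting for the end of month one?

That date also sets how little evidence can end an arm's measurement while leaving its result in contention. The sooner any process sets aside apparently clear cases, the more easily it mistakes noise for clarity, and those cases get no second reading.

After one month you'll have about thirteen people per arm. A coaching method with a chance run of passes could be retired from recruitment and later declared effective, or a poor run for the leaflet could flatter both methods. You'd risk funding useless coaching more often than your simulation implies.

Hold the booking for now. Familywise error can exceed its target under expected-loss dropping although you enrol the same 400 and decide by the same rule, probably because misleading early estimates stay put. Ask your statistician to simulate equal pass rates with dropping, extending the first stage by 40 people at a time until error meets the target, and then to check power. That size gives your date: if it were 160, you would meet after month four. Any early stopping threshold should be tuned afterwards, with that first stage in place.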